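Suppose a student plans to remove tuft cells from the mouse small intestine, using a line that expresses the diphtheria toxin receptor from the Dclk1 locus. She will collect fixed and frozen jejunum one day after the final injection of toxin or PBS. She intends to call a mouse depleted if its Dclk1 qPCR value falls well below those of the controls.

**1. Would unchanged Dclk1 mRNA prove that the tuft cells survived?**

No. Bulk qPCR measures transcript from every cell left in the sample. In a renewing epithelium, targeted cells can disappear while remaining cells express the gene used to target them. That is a reason to check here, since her rule could discard mice in which depletion worked.

**2. What should she measure?**

She should stain matched sections for an independent tuft cell marker, such as POU2F3, and count positive cells per well-oriented crypt and villus on coded slides. Each mouse's depletion is 1 − (its mean count ÷ the control mean).

**3. How can she find out whether qPCR is usable?**

Agreement between transcript and cell loss can vary by lab, so she should obtain both readings from at least three treated and three control mice. If both drop, qPCR can back up the counts. If the cells persist, she should review genotype, toxin, dosing and timing. If the cells vanish while Dclk1 holds, she should classify her mice by staining.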